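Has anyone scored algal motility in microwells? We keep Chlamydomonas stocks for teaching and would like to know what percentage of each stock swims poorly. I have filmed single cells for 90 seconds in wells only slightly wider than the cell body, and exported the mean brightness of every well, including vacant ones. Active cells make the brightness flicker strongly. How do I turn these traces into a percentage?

Most people would first give each trace one flicker score and split the histogram in two. That can exaggerate the poor swimmers if healthy cells spend stretches of the movie barely moving. Tightly confined bacteria behave this way. Whether your algae do is uncertain, so let their traces decide.

Divide the standard deviation within a moving window by that of a vacant well. Try 5 seconds, then vary it, because that length comes from bacteria. Combine the values, counting cells equally. If there are two peaks, fit two Gaussians and use their weighted curves' intersection as the boundary. If there is only one, report the distribution.

Next, plot each cell against time. If nobody changes level, whole-movie scores are fine. Otherwise, calculate each cell's share of low windows. Provisionally count those above 90% as persistently slow, those below 10% as persistently fast, and the rest as switching.

Quote the first group as your percentage, specifying 90 seconds in wells, and compare it with immobilized controls. Film longer if that percentage keeps dropping as you include more footage.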